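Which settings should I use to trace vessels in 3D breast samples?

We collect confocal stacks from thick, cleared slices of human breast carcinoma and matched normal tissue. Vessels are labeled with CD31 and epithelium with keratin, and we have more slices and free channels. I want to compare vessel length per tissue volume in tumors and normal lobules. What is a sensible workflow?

Most people would threshold CD31 and skeletonize it. That captures carcinoma vessels, which usually have CD31 and little CD36. However, the majority of normal lobular capillaries can have CD36 without visible CD31 or von Willebrand factor, so the tumor's excess length would be exaggerated. Extra depth cannot recover unlabeled branches.

Add a CD36 channel, plus vimentin to help screen out plasma cells. Tune CD31 staining on lobular capillaries and define background with primary antibodies omitted. Select intralobular, interlobular, and tumor volumes by their anatomy.

Experience differs among labs, so inspect your own lobules first. Follow CD36-only tubes to see whether they join CD31-positive vessels, hold single-file red cells, and have a sheath on laminin staining. VE-cadherin can label both vessel types in confocal images and makes a useful cross-check.

Then remove adipocytes by morphology and **combine the validated CD36 and CD31 masks before skeletonizing**, absorbing pericytes so that each vessel has one centerline. Divide total length by volume. Report the CD36-only, CD31-only, and double-positive fractions over a range of thresholds. The first tells you how much network your original label missed.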